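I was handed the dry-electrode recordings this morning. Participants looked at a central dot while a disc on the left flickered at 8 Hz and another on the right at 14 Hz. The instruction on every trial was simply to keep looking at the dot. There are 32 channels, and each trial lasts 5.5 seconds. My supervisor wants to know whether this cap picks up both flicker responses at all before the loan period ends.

My instinct is to look where the signals are biggest, probably at the back of the head opposite each disc. Is there any reason to distrust that here?

There would be if I were measuring spatial attention. The attended-minus-unattended difference can fall on the same side as the disc, far from the response peak, and I would want a cluster-based permutation test over all channels to find it. But everyone had the same instruction throughout. I have no attention contrast to locate, and peak electrodes are well suited to showing that a response is present.

I'll trim the first half second, which leaves five seconds and whole cycles of both frequencies. After detrending, I'll take each trial's complex Fourier coefficients F and compute evoked power as |mean(F)|². I'll pick the strongest channels for each disc from the odd trials and plot their spectra from the even trials, so that a lucky noise peak cannot pass for a signal. Narrow peaks at 8 and 14 Hz, clearly above the surrounding bins, would answer the question.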